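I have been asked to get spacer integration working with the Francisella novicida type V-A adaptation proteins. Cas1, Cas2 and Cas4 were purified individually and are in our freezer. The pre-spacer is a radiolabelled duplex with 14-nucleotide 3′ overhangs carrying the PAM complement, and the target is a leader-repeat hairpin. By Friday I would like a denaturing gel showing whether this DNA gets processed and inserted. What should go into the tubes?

Order of addition matters most. Borrowing the type I habit of premixing everything would probably leave my lane without product, because here Cas1 can switch off Cas4, and these overhangs need trimming. I will give 10 nM pre-spacer about 5 µM Cas4 alone, in magnesium buffer with DTT, for 30 minutes at 18 °C, checking that shortened DNA survives. Only then will I add 1 µM Cas1, 5–10 µM Cas2 and target for 30 minutes at 30 °C. The evidence is qualitative, so I will run a premixed lane alongside.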